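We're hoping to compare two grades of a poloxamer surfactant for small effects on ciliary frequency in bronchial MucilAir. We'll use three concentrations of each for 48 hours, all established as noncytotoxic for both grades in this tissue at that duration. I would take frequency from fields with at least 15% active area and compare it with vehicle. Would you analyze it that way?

Yes, use your 15% area check and run the comparison as planned. Survival has to be measured on the filmed inserts when surfactant doses might kill, because largely dead cultures can still give high area or frequency readings. Your concentrations are all known to spare the tissue over this exposure, so the area check is enough.

Average the qualifying fields within each insert, and keep all area values, including low ones. Compare each grade with vehicle and with the other at matching concentrations, and treat the differences you detect as effects on ciliary function.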